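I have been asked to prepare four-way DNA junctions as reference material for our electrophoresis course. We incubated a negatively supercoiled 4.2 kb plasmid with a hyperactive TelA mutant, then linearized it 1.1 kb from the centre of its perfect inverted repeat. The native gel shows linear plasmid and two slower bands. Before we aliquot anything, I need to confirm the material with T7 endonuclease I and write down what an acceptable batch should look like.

The acceptance rule depends on which fragments I expect. Cutting two opposing strands would leave pieces with two arms each. However, junctions made by hyperactive TelA at a perfect inverted repeat come apart mainly into single arms, as though all four strands were cut. That happens even with 3 units for 10 minutes at 30 °C, and gel purification does not prevent it. If I demanded strong two-arm bands, I could throw away a good batch.

First, I measure from the site centre to each end, which gives a = 1.1 kb and b = 3.1 kb. These should be my main bands. They are equimolar, so the shorter will stain more faintly. Future batches should also be linearized after the TelA reaction, since negative supercoiling favours recombination.

Next, I mark the secondary products at a + b = 4.2 kb, 2a = 2.2 kb and 2b = 6.2 kb. Sites can pair either way round, and the doubled lengths would show that like arms were joined.

Then I purify each slow band and digest it separately, because leftover substrate would hide the 4.2 kb product. The slowest may be a multimer with several junctions. It could give more two-arm material, though single arms should still predominate.

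I need two controls. Purified junction without nuclease checks for arms already present, since ordinary telomere resolution gives the same lengths. Unreacted linear plasmid with nuclease checks for cutting of the site itself. If both are clean, I will accept conversion into 1.1 and 3.1 kb fragments as consistent with a junction.

If the instructor wants two-arm products, I can try less enzyme and a time course. An asymmetric centre would not reliably supply them. The evidence is qualitative and comes from one resolvase system, with overdigestion not excluded, so my rule will specify band positions without fixed proportions.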